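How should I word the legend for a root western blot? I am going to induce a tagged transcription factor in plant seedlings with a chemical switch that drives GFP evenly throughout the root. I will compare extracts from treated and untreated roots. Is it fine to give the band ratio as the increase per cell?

That legend would pass off an average as the level in each cell. Even GFP is no guarantee: in adult fly fat body, it accompanies strong nuclear buildup of an activated transcription factor in only a minority of cells. Your roots may be similarly patchy.

Immunostain the tag in several treated and untreated roots grown with your blot samples. Identify all nuclei with DAPI, compare cell intensities, and count the share that responds. Write "per cell" only if they rise together. Otherwise, write "root average" and show that share and the distribution.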